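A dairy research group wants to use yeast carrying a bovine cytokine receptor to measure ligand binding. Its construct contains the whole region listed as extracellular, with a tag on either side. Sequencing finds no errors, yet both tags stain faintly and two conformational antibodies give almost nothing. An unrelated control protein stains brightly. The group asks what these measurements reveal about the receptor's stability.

Compare the construct with a trimmed version before inferring anything about stability. Remove any native signal peptide and any hydrophobic membrane-proximal residues outside the predicted fold, keeping structural cysteines and needed epitopes.

The reason follows from the signals. Let D be the number of surface fusions, L the fraction that are full length, and F the fraction of those that are folded. Above background, the N-terminal tag scales with D, the C-terminal tag with D × L, and conformational binding roughly with D × L × F.

Annotations follow topology and can include an exposed hydrophobic tail. Such a tail probably causes retention of the entire fusion, lowering D and hence every signal, even if the domain itself is sound.

Measure both versions in three independent inductions, and divide each geometric mean by its trimmed counterpart. Two low tag ratios indicate reduced D, while a still lower antibody ratio suggests reduced F as well. Poor binding that persists after trimming makes instability more plausible. Evidence for this effect comes from one protein, so let your ratios decide.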